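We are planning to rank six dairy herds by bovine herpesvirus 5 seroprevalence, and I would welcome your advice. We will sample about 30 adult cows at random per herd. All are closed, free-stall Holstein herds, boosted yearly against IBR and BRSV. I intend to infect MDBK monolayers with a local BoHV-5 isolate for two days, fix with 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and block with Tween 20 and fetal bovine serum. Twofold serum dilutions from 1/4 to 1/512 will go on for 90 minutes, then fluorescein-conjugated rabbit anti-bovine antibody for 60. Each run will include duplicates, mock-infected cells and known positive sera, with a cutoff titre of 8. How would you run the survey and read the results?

The assay compares each serum on infected and mock-infected cells, so it detects antibody to any viral antigen present. The relevant question is what else would give these cows such antibody. IBR vaccine contains BoHV-1, a very close relative of BoHV-5 that shares most of its antigens, including much of the major glycoproteins. Fixed, permeabilized cells display this whole shared repertoire. Adults boosted yearly should therefore commonly stain well beyond a titre of 8 without ever meeting BoHV-5. Mock-infected cells will remain dark and positive sera will work, so neither control exposes the error. BRSV is unrelated, and any vaccine-induced antibody to cell components should show on the mock cells.

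Vaccination in all six herds might seem to make this a common background that cancels in a ranking. However, a background that makes most cows positive leaves little room for true differences. The remaining variation would reflect vaccine type, time since boosting, age and field BoHV-1 exposure. Raising the cutoff would not help, because vaccine and infection titres overlap, and keeping herds closed does not remove vaccine antibody.

As planned, the survey will probably show high, perhaps nearly complete, positivity in every herd. That can be reported only as antibody to BoHV-1 or BoHV-5, including vaccine antibody, and cannot rank BoHV-5 seroprevalence.

The survey needs a type-discriminating assay, such as a BoHV-5-specific blocking ELISA, validated on sera from vaccinated, BoHV-5-free cattle and from vaccinated, infected cattle. Parallel neutralization against both viruses is only suggestive, and gE testing is not reliably type-specific even with marker vaccines. Without a validated assay, type-specific PCR on swabs or on trigeminal ganglia from culled cows can establish presence, although it measures shedding or latency instead of seroprevalence. With a validated assay, 30 cows per herd gives uncertainty of up to roughly 18 percentage points either way, so only large differences should be ranked.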